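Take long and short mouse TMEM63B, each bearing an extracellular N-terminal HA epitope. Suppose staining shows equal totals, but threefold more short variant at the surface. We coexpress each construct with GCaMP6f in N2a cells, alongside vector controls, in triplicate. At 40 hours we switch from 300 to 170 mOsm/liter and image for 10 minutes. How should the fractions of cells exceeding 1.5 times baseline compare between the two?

I'll start with what happens at the membrane. Dilution swells the cells, TMEM63B opens, and calcium enters. More surface channels should carry more cells over a fixed threshold, provided the variants conduct calcium comparably. I'm assuming the constructs differ only in the spliced segment and match at the Q/R editing site, which affects calcium permeability.

Could the HA tag do more than label the protein? It adds nine residues, including two acidic ones, and could conceivably disturb gating. But both variants carry it in the same place, at a terminus outside the pore-forming region. To reverse the ranking, it would have to silence both channels or handicap the short one enough to cancel a threefold surface advantage. I see no reason to expect either. Antibody binding could cluster channels, but the staining is a separate measurement, so the imaged cells needn't encounter it.

Then there's the solution change. Flow can stimulate native mechanosensitive channels in N2a cells, and diluting with water also lowers external calcium. Both constructs experience the same change, though, and the vector controls reveal the background. It would hide the difference only if nearly every cell responded, or almost none did. Keeping the ions constant and removing mannitol gently is the cleanest way to make the switch.

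GCaMP6f also buffers calcium, and swelling dilutes it. Those effects could lose some marginal responders in both groups, but they are modest beside the severalfold brightening that a good calcium rise produces.

I therefore expect a larger fraction of short-variant cells to exceed 1.5 times baseline, with the long variant lower and vector lowest. I wouldn't predict exactly threefold, because threshold crossing is nonlinear and the fraction has a ceiling. The result would fit greater surface delivery, without showing that each short channel is more osmosensitive.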